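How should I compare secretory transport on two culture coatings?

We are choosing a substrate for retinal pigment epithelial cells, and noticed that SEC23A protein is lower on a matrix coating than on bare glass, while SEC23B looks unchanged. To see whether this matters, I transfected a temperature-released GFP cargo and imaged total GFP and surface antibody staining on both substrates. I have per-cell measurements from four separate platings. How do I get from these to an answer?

Compare the substrates separately at low, medium and high cargo expression. With SEC23A reduced, the remaining machinery, probably including SEC23B, may handle modest loads almost normally. Most transfected cells carry modest loads, so a single average can miss the defect, even after matching expression. Filtering out bright cells makes this worse.

1. Keep every healthy, GFP-positive cell, including the brightest and those with no surface stain. Use exposures that do not saturate the camera. If surface signal levels off, keep those cells too, since export may be limiting there, and titrate the antibody to exclude a staining plateau.
2. Compute transport as (surface − background) / (total GFP − background).
3. Set classes before comparing substrates. For each plating, call the top fifth of GFP on glass high, divide the rest into low and medium, and apply the same boundaries to matrix. Aim for at least 50 to 100 cells per class, substrate and plating.
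4. For every class and plating, calculate R = median transport on matrix / median transport on glass. Percentage inhibition is 100 × (1 − R).
5. Report all classes, with high specified in advance as the main comparison. Test log R against zero across your four platings. To test load dependence, do the same with each plating's log R(high) − log R(low).

Then plot transport against GFP for both substrates and look for curves that separate as load rises. Move the cutoff, since none is established, and confirm that expression within each class is similar on both substrates. If bright cells are rare, image more or raise expression before accepting a negative result. Depleting SEC23A and SEC23B together gives a positive control that should inhibit even at ordinary loads.

You might see about a quarter less transport in bright cells and little change elsewhere, but that expectation rests on thin evidence and may not carry over to your cells. A defect under heavy reporter load also does not show that their own proteins are secreted poorly.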